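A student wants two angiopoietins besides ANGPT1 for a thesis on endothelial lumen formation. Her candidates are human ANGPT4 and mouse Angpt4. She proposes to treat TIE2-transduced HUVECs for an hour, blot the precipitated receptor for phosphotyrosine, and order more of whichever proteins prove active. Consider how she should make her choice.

**Would a faint band rule out mouse Angpt4?**

No. In these cells it blots weakly but still activates TIE2 at junctions.

**What should she measure?**

She should stain confluent cultures for phospho-Tyr992 and total TIE2 after an hour with 500 ng/ml candidate, ANGPT1 or no ligand. From confocal images of random cells across repeats, she should calculate phosphorylated over total signal for a few hundred junctions per condition.

**Which proteins should she order?**

Provided ANGPT1 works, she should order any giving a clear band or a junctional ratio above unstimulated cells.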